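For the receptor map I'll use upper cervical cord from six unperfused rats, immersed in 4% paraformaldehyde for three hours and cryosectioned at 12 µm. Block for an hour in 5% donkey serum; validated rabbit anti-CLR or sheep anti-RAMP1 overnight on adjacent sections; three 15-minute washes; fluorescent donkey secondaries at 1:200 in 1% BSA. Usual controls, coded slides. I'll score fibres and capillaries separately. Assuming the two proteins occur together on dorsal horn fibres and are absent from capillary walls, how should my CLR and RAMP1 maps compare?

Let's follow the signal from tissue to image. Three hours of immersion should adequately fix the superficial dorsal horn of a cord this small, but without perfusion we leave blood in the capillaries. Red cells can autofluoresce, and retained rat IgG could attract a little secondary. To mislead us, that signal would have to resemble specific wall staining. Red cells sit in the lumen, and both effects would show in our no-primary controls.

Next we add donkey serum, which our donkey secondaries will ignore, followed by the primaries and ample washing. The secondary then meets BSA, which can contain traces of bovine IgG that anti-sheep antibodies recognise. Could we lose RAMP1 signal there? Most of the secondary would have to be tied up to erase the pattern. With reasonably pure BSA, and only part of the antibody cross-reacting, some dimming is the most we would expect, and IgG-free BSA avoids even that.

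So we should get closely matching maps, with CLR and RAMP1 on fibres in the same dorsal horn laminae and capillary walls at control levels for both. Brightness may differ between antibodies, and because we use adjacent sections, we will be matching regional distributions, not individual fibres.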